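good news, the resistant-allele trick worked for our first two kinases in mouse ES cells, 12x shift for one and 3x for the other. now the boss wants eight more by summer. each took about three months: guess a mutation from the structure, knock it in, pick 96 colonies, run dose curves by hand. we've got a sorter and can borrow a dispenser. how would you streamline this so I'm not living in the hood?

I'd stop guessing one mutation at a time and let pooled selection choose, running all eight kinases in parallel.

For each, order 10 to 20 donor oligos covering substitutions at the gatekeeper and nearby pocket residues, with silent changes to block recutting. Electroporate with Cas9 RNP, keeping edits within about 10 bases of each cut. After four or five days, split into DMSO and inhibitor at roughly 3 and 10 times the parental EC50, select for a week, and sequence the amplicons. Enrichment gives you the winners, and the higher dose favours shifts more like your 12x.

Remake the best one or two alleles without drug, sort single cells, and genotype about 24 clones by barcoded amplicon sequencing, expanding that if editing is poor. Keep two homozygous clones and an unedited sibling, and check karyotype and drug-free phosphorylation of a direct substrate. Favour the allele closest to wild-type activity, since normal growth can hide a weakened kinase.

Borrow the dispenser for batched ten-point curves in 384-well plates with an ATP readout. Two staggered batches of four will keep the feeding manageable, and your 12x allele makes a good positive control.

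The catch is that selection needs the inhibitor to stop growth, so run all eight parental curves first. Where it doesn't, sort on a pathway reporter or phospho stain. Where editing is poor or nothing enriches, screen a mutagenised cDNA by piggyBac and knock in only the winner.

If a weakened allele barely shifts, the cells might be relying on a backup kinase that your drug also hits. Plate a selective inhibitor of the suspected backup, a second target inhibitor that spares it, and an unrelated drug. Extra sensitivity to only the first suggests compensation.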